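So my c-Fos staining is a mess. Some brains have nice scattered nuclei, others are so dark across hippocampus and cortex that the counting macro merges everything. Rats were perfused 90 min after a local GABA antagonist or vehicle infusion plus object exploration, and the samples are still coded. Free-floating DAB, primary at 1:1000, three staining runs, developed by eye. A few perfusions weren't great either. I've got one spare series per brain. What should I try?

My best bet is inconsistent DAB development, possibly with too much primary. Keep the spare series untouched for now and sort the existing slides by staining run and perfusion quality. Darkness that follows the run points to the staining. Stained vessels and red cells point to residual blood, while diffuse background in soft tissue suggests poor fixation.

Crisp, densely packed nuclei with pale tissue between them are different, and may be real. A GABA antagonist can cause seizure activity that induces massive c-Fos, particularly in dentate granule cells and often across cortex. Classify the brains while coded, then have a colleague check that pattern against treatment and behavioural notes. If it tracks the drug, restaining won't remove it. Report those animals separately and pilot a lower dose, ideally with EEG.

For background, titrate on a few sections outside your regions of interest from good and dark brains. Try 1:1000, 1:3000 and 1:10,000, plus a no-primary control. Quench in 0.3 to 1% hydrogen peroxide for 30 minutes, block for an hour in 3 to 5% normal serum with 0.3% Triton, and incubate in primary for 48 hours at 4 °C. If the no-primary control is dark, suspect the detection reagents or remaining peroxidase. Use a secondary adsorbed against rat IgG, especially with a mouse primary, because poorly perfused brains retain plenty of it.

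Choose one DAB time from the pilot, diluting until development takes a manageable five minutes or so. Then stain all the spares together, using mesh inserts so they start and stop at once. If you need several runs, have your colleague balance treatments across them and include reference sections in each.

Image at fixed settings, apply background subtraction and watershed splitting, and check the macro against blind hand counts. Where nuclei still overlap, count manually at higher magnification or measure stained area fraction in that region for every brain.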